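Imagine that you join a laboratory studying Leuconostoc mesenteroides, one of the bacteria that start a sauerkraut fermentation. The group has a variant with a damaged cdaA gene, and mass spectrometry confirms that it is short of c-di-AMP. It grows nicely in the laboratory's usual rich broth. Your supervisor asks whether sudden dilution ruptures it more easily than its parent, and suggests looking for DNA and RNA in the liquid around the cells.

Most of you would harvest from the broth that already works. But a cell's response to water depends on where it has just been growing. In Lactococcus lactis, a low-c-di-AMP mutant can look sturdy after glucose-M17 or heart infusion and burst after unsalted glucose-yeast extract broth, which we call GY. Salt the GY and lysis drops, even though you wash the cells. Turgor is the likely explanation, although that is unproven. The evidence is slim and comes from another species, so treat your first run as a comparison of media.

Start by raising both strains in their usual broth, standing at 30°C. Protective media are fine at this stage.

Now comes the step that matters most. Make GY from 13.3 g of yeast extract, 13.3 g of glucose and 10 mL of 0.1 M K2HPO4 per liter, and leave out NaCl. Inoculate each strain at one in a hundred, with a pair in rich broth alongside. For rescue controls, also grow the variant in GY with 0.05, 0.1, 0.15 and 0.2 M NaCl. Should it refuse to grow unsalted, use the minimum salt it needs for both strains.

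When the OD600 is about 0.5, spin down 1.5 mL for three minutes at 12,000 × g. Wash once in 0.1 M K2HPO4, brought to pH 6.5 with phosphoric acid and containing 10 mM MgSO4. Wash again at one-tenth strength, spinning for a minute each time. Take the pellet up in 100 µL of pure water, and within a minute start a three-minute spin at 17,000 × g. Put 20 µL of the liquid on an agarose gel.

A fragile variant should give heavier genomic DNA and rRNA bands than its parent, and lighter ones when grown with salt. Read those differences qualitatively. And if you see nothing anywhere, inspect your washes and try another broth before telling your supervisor that the strains are alike.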